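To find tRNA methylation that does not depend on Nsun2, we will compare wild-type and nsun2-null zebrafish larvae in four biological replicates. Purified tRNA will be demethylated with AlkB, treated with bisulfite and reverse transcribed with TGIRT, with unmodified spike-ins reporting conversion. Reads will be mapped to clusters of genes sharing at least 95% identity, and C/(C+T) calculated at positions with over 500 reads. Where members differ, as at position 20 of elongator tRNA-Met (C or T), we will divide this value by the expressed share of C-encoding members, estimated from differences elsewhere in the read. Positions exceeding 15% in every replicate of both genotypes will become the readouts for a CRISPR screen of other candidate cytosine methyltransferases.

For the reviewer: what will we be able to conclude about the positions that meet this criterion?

The correction at position 20 of elongator tRNA-Met assumes that every C read comes from a C-encoding gene. That is doubtful, because uridines in this part of the D loop are commonly modified to dihydrouridine or, in some tRNAs, acp3U. AlkB removes neither, and these bases or their products after bisulfite and alkaline treatment may be miscopied by TGIRT. Some transcripts encoded with T could therefore be read as C and scored as methylated.

Dividing by the C-encoding share would magnify this error. If that share were 10%, miscopying in just 2% of the remaining transcripts would yield an apparent methylation of 18%, with no methylcytosine present. Modified uridines may also stop reverse transcription, so the family members reaching position 20 need not occur in the proportions estimated elsewhere in the read. Such a signal would be reproducible and indifferent to Nsun2, which is exactly what the criterion selects.

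Sampling noise is a lesser concern with over 500 reads and four replicates, except where the C-encoding share is very small. The spike-ins should exclude a general failure of conversion, although they cannot reveal errors at modified bases or fully represent folded native tRNA. AlkB should reduce interference from m3C, but other bisulfite-resistant cytosines remain possible.

Positions where every member encodes C escape the uridine problem, and I would expect them to include real sites, such as the Dnmt2 target C38 and the Nsun6 target C72. Even there, exceeding 15% in both genotypes shows only that some signal persists. A fall from 90% to 20% would pass, and could reflect maternal Nsun2 or methylated tRNA remaining in young larvae.

The authors can thus conclude that these positions give reproducible C calls in the mutant, but not that they all carry Nsun2-independent methylation. I am confident of that limitation, and consider an artefact at position 20 a substantial risk. Before the screen, I would require them to replace the division with direct assignment of reads to C-encoding or T-encoding members, using distinguishing bases that remain informative after conversion. Only sites with retained C on demonstrably C-encoding transcripts, at similar levels in both genotypes, should proceed. Otherwise, they risk screening cytosine methyltransferases against a modified uridine that none of them makes.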